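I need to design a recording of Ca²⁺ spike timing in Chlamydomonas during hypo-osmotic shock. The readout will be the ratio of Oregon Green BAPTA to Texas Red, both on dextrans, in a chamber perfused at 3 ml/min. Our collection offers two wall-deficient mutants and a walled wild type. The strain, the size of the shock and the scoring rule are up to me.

The obvious worry is that swelling will dilute the indicator, but it will dilute the reference dye equally, so the ratio takes care of that.

Less obvious is the temptation to amplify a stimulus by dispensing with whatever restrains it. I'd be assuming that restraint is that component's only job. If it also helps the cell notice the change, I could lose the signal I meant to enlarge.

The wall seems to make little difference to water entry in this alga, which manages its volume with contractile vacuoles. And although wall-deficient cells are easier to excite with salt, they appear not to spike on dilution. That rests on few cells, and the wall's role in sensing is conjecture. Even so, picking either mutant could leave me with no spikes to time.

I'll take the walled wild type. I'll perfuse with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺, then change abruptly to deionized water with 50 µM CaCl₂. At four frames per second, I'll accept ratios above 1.03 times baseline for two consecutive frames, using unshocked cells to check for false calls. The first spikes should arrive around 16 seconds after the change.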